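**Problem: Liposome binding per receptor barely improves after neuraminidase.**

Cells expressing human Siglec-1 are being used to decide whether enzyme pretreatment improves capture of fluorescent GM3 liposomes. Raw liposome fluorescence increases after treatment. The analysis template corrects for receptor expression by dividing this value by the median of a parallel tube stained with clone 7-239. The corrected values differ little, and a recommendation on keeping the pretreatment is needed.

**Likely cause:** The denominator responds to the treatment. Sialic acids on the cell mask Siglec-1 from both the liposomes and 7-239, despite the antibody's tight binding. Neuraminidase lifts both signals, and division erases part of the real gain.

**Remedy:** Remove the 7-239 correction before deciding. Stain separate aliquots from each condition with titrated 7D2, which also blocks the ligand site's function but is only slightly affected by masking. Subtract backgrounds, then calculate the treated-to-buffer fold change for liposomes, 7D2 and 7-239. If an expression correction is required, divide the liposome fold change by the 7D2 fold change.

**Decision:** Reproducibly higher liposome and 7-239 signals with nearly steady 7D2 mean that pretreatment improves capture by a similar number of receptors. Verify that MAL-II staining fell and that Siglec-1 blockade prevents capture. Should 7D2 also increase substantially, measure surface protein by biotinylation and immunoblotting.

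**Caution:** The 7D2 reference is approximate and has had little validation beyond one cell line. Inspect its fold change in your system before building it into the template.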